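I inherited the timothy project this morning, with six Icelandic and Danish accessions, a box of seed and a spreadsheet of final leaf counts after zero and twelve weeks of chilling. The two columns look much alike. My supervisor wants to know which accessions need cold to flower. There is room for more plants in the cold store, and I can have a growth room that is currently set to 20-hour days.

I need to score heading itself, with that room reset to 16 h. At 20 h the Icelandic plants could flower unchilled even if they need cold in shorter days. The spreadsheet leaves all six unresolved, because timothy's leaf count often barely moves however much cold helps flowering.

I'll stagger vegetative plants into short days at 4–6 °C so that the 0, 2, 10, 12 and 15 week groups reach 15–20 °C together. Then I'll watch for about 100 days, giving every plant a heading date or an explicit "did not head".

Feeling nodes won't prove flowering, so I'll split doubtful shoots to tell elongating tillers from generative ones. I want separate generative percentages for side tillers, since main tillers are satisfied sooner.

If only chilled plants head, I'll write "cold-requiring at 16 h". Faster or fuller heading after cold means facultative, and equally good heading means unresponsive. No heads anywhere means trying longer days. One run could mislead me, so I'll include known northern and southern checks and book a repeat.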